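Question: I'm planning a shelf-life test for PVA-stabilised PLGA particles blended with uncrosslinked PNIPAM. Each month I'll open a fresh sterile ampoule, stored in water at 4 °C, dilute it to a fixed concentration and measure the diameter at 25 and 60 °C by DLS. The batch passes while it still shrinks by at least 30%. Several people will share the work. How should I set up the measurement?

Best answer: Microbial growth is the usual worry in long aqueous storage, but a fresh sterile ampoule each month covers that. What your test leaves open is the journey between its two temperatures. If a material rebuilds itself along the way, it can retain a structure that reflects how hurried the rebuilding was, perhaps because rapid change starts more, smaller domains.

Your particles reorganise at about 32–35 °C, and faster heating leaves them smaller. A good batch may shrink by half after a jump and by under 10% after a slow staircase, and waiting in water is unlikely to close the gap. A colleague who heats gently in the sixth month could declare perfectly sound stock expired.

So write the heating rate into the specification. After five readings at 25 °C, everyone should heat uninterrupted to 60 °C at the same rate, 10 °C/min or above, and take five readings after about 30 seconds. Have them record the sample's actual rate, and check recovery at 25 °C over three cycles. If you also want to follow the transition temperature, give that its own stepped run. Apply the 30% criterion only to jumps at the specified rate.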